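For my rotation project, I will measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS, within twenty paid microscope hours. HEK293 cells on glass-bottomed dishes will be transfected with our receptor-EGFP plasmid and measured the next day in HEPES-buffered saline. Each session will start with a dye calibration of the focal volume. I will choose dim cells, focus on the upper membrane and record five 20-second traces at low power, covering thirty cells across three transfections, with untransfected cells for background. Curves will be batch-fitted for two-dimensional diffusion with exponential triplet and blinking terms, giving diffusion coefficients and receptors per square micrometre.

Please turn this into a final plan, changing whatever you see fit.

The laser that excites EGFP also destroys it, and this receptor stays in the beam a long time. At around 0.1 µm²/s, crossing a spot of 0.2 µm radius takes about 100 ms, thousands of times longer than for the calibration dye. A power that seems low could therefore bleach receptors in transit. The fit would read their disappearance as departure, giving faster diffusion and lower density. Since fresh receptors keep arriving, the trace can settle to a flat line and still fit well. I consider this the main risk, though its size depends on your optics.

Even at a safe power, though, is everything in the focus on the surface? The membrane is about 10 nm thick, while the focus extends a micrometre or more, into cytoplasm where transfected cells are making and transporting tagged receptor. If that pool moves quickly, a blinking term could absorb its decay. The fit would look good while internal molecules were counted as surface receptors.

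Keep your sampling scheme, but spend the first two hours on a few cells. Run a power series and choose a setting where diffusion time and particle number have levelled off. Then double the pinhole diameter and watch any decay between the triplet and membrane diffusion. Diffusion should take longer in the larger volume, whereas blinking should barely change.

If it lengthens, fit all thirty cells with slow two-dimensional diffusion, fast three-dimensional diffusion and microsecond photophysics, taking surface density and mobility from the slow component. Keep the blinking term only if that time stays put. Report densities as fluorescent particles, assuming equally bright pools.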